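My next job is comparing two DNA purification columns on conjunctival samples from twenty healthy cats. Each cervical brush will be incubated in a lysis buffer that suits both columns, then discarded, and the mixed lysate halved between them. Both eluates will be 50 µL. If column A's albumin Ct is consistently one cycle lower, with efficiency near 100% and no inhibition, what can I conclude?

Seeing a stiff brush in a yield comparison makes me pause. Collectors can differ in contact, retention and release, which is probably why soft flocked swabs get five to six times more DNA from healthy cats' eyes than these brushes do. To distort my comparison, though, collection would have to contribute differently to its two sides.

It can't, because both halves come from one mixed lysate after the brush has gone. Whatever it missed or kept is missing equally from each. I'll analyse the paired Ct differences as usual and report the confidence interval. A consistent one-cycle lead would mean that column A recovers about twice as much amplifiable DNA from these lysates, and I'd recommend it.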